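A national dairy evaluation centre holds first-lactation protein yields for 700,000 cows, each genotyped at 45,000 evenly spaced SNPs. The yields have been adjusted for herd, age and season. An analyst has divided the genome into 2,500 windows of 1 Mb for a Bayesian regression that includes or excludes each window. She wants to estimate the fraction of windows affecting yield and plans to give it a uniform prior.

Each cow's yield arises from the causal alleles she inherited plus environmental noise. Suppose each of W windows carries an effect with probability P. A configuration with w active windows then has probability P^w × (1 − P)^(W − w). Multiplying by the uniform prior gives the conditional distribution Beta(1 + w, 1 + W − w).

This update is only as good as the count w. When SNPs vastly outnumber records, empty windows can enter the model, probably by fitting noise, and push P toward one. That calls for estimating P on a thinned panel and fixing it afterwards. Here, however, there are more than fifteen cows per SNP, so she can estimate P directly with all her markers.

She should use one common SNP-effect variance, since separate variances would let a tiny variance imitate exclusion. At each iteration she counts the included windows and draws P from Beta(1 + w, 2,501 − w). After the usual convergence checks from widely separated starts, she reports the posterior mean and credible interval.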